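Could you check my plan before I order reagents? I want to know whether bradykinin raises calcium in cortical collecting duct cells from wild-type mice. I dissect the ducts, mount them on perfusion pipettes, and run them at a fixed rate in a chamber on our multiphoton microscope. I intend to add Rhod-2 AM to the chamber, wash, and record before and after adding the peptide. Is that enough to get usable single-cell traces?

Go ahead and load the ducts in the chamber as you planned. Collecting ducts are hard to label when dye is injected under the capsule of an intact kidney, probably because little reaches them, and that preparation calls for micropuncture. Your ducts are dissected and directly exposed to the solution, and isolated perfused ducts load efficiently.

Use your normal incubation, wash, and allow about 30 minutes for de-esterification. Select undamaged cells with diffuse cytoplasmic fluorescence, leaving out those with punctate mitochondrial staining. Keep the perfusion rate fixed throughout, because increasing flow can raise calcium by itself.

Acquire about one frame per second, with as much time before bradykinin as after it. For each cell, subtract background and divide by its resting fluorescence, measured between any peaks. Compare the changes in mean signal and peak frequency with those in ducts given vehicle, counting each mouse as one replicate. End with ATP to confirm that any quiet cells were able to report a rise.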